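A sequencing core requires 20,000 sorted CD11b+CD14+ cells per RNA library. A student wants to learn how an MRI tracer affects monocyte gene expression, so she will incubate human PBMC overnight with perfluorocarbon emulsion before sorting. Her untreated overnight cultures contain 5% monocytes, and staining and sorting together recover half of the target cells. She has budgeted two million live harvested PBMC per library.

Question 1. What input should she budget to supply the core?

She should budget 16 million live labeled PBMC: 20,000 / (0.05 baseline × 0.05 labeling factor × 0.5 recovery). Labeling may leave only 5–12% of the usual measured monocyte frequency.

Question 2. Would high viability justify fewer?

No. The drop can occur despite good viability, low-attachment flasks and scraping. Its size is weakly established, so she should compare labeled and unlabeled monocyte yields from several donors.

Question 3. Does sorting enough cells guarantee a fair expression comparison?

No. The monocytes still recoverable may be atypical, so apparent tracer effects could reflect selection.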